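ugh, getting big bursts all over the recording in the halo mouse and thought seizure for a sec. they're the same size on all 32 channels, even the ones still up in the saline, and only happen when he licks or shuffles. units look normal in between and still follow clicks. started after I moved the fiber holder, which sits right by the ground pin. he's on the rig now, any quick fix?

That sounds like movement artifact from a ground you bumped. A seizure wouldn't be equally large on the channels in saline.

Pause, reseat the ground pin, and back the fiber holder off so it can't touch the pin or wire when he moves. Check that the reference is secure and, if it sits in the well, fully submerged. Top up the saline and tape down any slack wire. Then watch a few licks to see if the bursts are gone.

If they persist, gently tap the holder, wire and headstage connector with something plastic to find the culprit. Try a fresh ground lead, ground the holder if it's metal, and unplug any lick sensor.

Failing that, keep recording, subtract the median of the in-brain channels offline, and drop trials that saturate.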